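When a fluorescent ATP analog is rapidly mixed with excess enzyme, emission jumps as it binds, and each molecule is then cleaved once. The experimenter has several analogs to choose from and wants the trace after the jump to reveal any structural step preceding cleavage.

Signal above free nucleotide equals bound fraction f times enhancement ΔF. Going from the initial triphosphate complex (T) to diphosphate (D) therefore changes it by fD × ΔFD − fT × ΔFT. Mass action gives fD ≈ [E]/([E] + Kd), so weak product binding shrinks the first term and can cancel a structural rise, even with a bright label. Hence, measure each diphosphate's Kd and select one far below the attainable [E].

A structural step that limits cleavage also shares its rate. Establish their order by testing whether the phase persists with similarly labeled ATPγS while hydrolysis is negligible.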